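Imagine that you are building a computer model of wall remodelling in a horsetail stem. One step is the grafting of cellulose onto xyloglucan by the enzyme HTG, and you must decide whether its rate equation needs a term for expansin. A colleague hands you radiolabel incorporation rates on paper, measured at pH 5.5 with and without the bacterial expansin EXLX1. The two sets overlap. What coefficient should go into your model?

A coefficient of zero would turn one condition's answer into a rule for all conditions. Those rates were measured at HTG's optimum, precisely where expansin's help can fade away. Stimulation tends to peak near pH 4.5 and is moderate from 6 to 6.8. So request triplicate rates, with and without expansin, at 4.5, 5.5, 6.0 and 6.8. Subtract blanks, calculate each ratio and difference, and let your coefficient depend on pH. Even then, label it provisional, because sparse test-tube evidence with a bacterial protein cannot establish what happens in a stem.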